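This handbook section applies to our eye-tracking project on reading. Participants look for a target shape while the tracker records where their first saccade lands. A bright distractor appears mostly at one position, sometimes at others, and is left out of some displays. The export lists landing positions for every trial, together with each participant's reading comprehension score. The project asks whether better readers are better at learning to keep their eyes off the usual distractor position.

Looks at the usual distractor reflect both its pull on that person and what they have learned. Someone whose gaze is seldom captured has little room to improve, so a simple difference score mixes learning with distractibility.

1. Calculate S as the proportion of first saccades to rare-position distractors minus that to frequent-position distractors.

2. Calculate capture, C, as the rare-position proportion minus the proportion landing on a matching ordinary item in distractor-free displays. Give S and C different rare-position trials, because shared noise exaggerates their relationship.

3. With reading as Y, report rSY and (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)], with intervals, to show whether the association outlasts adjustment. Prefer hierarchical estimates, since noisy C undercorrects.

4. Estimate reliability from thousands of within-condition splits, corrected by 2r/(1+r). Eye tracking has not been shown to make S dependable, and near-zero reliability makes a null uninformative.

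5. Repeat steps 3 and 4 without odd-even bivariate outliers (squared minimum covariance determinant distance above 13.8), because a handful of people can create apparent consistency. Report both versions.

6. Attribute the association to learning only if it survives adjustment and exclusion.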